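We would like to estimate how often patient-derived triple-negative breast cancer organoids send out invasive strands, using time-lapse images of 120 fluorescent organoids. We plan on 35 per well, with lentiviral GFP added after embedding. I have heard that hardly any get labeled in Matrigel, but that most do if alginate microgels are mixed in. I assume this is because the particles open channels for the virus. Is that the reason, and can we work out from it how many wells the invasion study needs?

Begin with what makes an organoid green. Vector must get through the gel, transduce at least one cell, and produce detectable GFP. The positive fraction p is therefore the probability of successful delivery multiplied by the probability of detectable expression given delivery.

Organoids transduced before embedding express GFP in Matrigel, so the second factor is not the obstacle. Delivery is. With vector added over set Matrigel, p is close to zero, while in Matrigel mixed 1:1 with 0.5 wt% alginate microgels it is about 0.9.

Your channels are one possible explanation, but the microgels might instead bind little vector, or the gain might just come from halving the Matrigel. Adding domes of Matrigel diluted 1:1 with medium would probe the last possibility, since equally good labeling there would show that dilution is enough. The well count needs only p, whichever explanation holds.

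If each of W wells holds n organoids, the expected number available for filming is N = W × n × p. Rearranging gives W = N/(n × p). As p approaches zero, W becomes impractically large, which is why extra Matrigel wells are no solution. Taking p as 0.8–0.9 for the composite gives 120/(35 × 0.8), or about 4.3 at the cautious end.

To obtain that p, stir 0.5 wt% alginate and 0.1 wt% calcium carbonate overnight at 1,000 rpm after adding pure acetic acid dropwise at 1:500. Follow with 60 seconds of blending, a 100 µm strainer, and 20 minutes at 20,000g. Give the particles one night in medium with 2 mM NaOH and another in medium buffered with HEPES and bicarbonate. Repellet them, mix 1:1 with Matrigel at 4 °C, seed, and allow 5–10 minutes at 37 °C. Apply a titrated dose of vector overnight.

Positive organoids can contain dark cells, so confirm strands in brightfield. Seed five composite wells, and estimate invasion frequency as the number of tracked organoids with strands divided by all those tracked.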